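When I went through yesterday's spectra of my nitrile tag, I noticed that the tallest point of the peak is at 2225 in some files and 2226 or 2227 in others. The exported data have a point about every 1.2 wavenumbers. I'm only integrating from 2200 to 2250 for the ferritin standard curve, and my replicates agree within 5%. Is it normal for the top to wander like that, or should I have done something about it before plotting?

Yes, that's normal, and you didn't need to correct anything. With points every 1.2 cm⁻¹, a little noise decides which of the neighbouring points near the top is tallest, so 2225 to 2227 is only about one point either way.

Your 2200 to 2250 window is wide enough that this barely affects the area, and replicates within 5% are good. Keep the same window and baseline treatment for every file, and use the ferritin curve as plotted. If you ever need to report the peak position, fit the band and quote its centre.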